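Dear student,

Mice grow obese weeks after an inhibitory receptor subunit is deleted from certain adult hypothalamic neurons. It looks like altered signalling, but the neurons can be dying by then, probably from overexcitation.

Similarly, when a vector makes a nerve pathway produce a damaging protein, that protein can appear in downstream neurons. It looks like transfer, but dying terminals possibly release the vector itself. In each case, injury can pass for the process under study. Now consider your plan.

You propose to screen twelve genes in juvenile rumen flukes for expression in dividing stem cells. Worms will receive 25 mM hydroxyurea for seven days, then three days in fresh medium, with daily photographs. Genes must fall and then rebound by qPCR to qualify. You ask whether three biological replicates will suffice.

You too will interpret cells after sustained stress, which can leave them unable to respond. Your drug matches the deletion or vector, and your stem cells match the neurons. I expect lost signal here, with no counterpart to the leakage. True stem-cell genes could fail your test in every replicate.

In juvenile liver fluke, this regimen cannot be treated as reversible. Three days after washout the worms are growing, yet few nuclei carry the DNA synthesis label EdU. The cells may have died, and their transcripts should stay low. Your species may differ, so check before fixing replicate numbers. Give 24-hour EdU pulses ending on days seven and ten, with age-matched controls. If labelling stays low, advance genes that stay low with nanos and argonaute. Demand rebound only after finding a milder treatment that lets labelling recover.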